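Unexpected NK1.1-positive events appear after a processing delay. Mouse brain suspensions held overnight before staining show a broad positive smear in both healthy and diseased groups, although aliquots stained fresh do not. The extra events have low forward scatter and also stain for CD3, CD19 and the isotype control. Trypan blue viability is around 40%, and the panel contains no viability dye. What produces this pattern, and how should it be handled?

These are almost certainly dead cells, which shrink and bind antibodies nonspecifically after the overnight hold.

1. Stain fresh whenever possible, adding a fixable viability dye (typically 1:1,000 in protein-free PBS for 20 minutes on ice) before Fc block and antibodies.
2. Gate live CD45-high singlets, then CD3−CD19−NK1.1+ cells. On a held aliquot, the smear should disappear with the live gate, confirming the cause.
3. If a delay is unavoidable, stain first, fix in 2% formaldehyde for 15 to 20 minutes, wash and refrigerate in the dark until the next day. Fix compensation controls identically.

Use the fresh aliquots for existing results and repeat samples that were only stained after holding. At 40% viability, selective cell loss makes their counts unreliable even with the smear gated out.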